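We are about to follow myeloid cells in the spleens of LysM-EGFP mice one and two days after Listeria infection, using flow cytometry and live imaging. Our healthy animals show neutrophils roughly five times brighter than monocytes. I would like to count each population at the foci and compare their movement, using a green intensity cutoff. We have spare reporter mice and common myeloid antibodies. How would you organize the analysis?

Plan for that fivefold gap to disappear. Once Listeria is established in the spleen, neutrophils and inflammatory monocytes express similar levels of EGFP, so expect largely overlapping histograms. The reporter reads out lysozyme promoter activity, which varies with activation and maturity, and a healthy cutoff will mislabel cells. The evidence is limited and qualitative, so measure the timing and extent yourself.

1. Run infected and uninfected spleens at identical cytometer settings, using the dose and time points planned for imaging.

2. Identify the cells without looking at EGFP. Within the CD11b-positive gate, take Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as inflammatory monocytes. This step matters most, because groups gated on brightness will always differ in brightness.

3. For each mouse, divide the neutrophil median EGFP by the monocyte median. Expect the ratio to fall toward one after infection.

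4. Bin both histograms identically, scale each to sum to one, and add up the smaller value in every bin. Half this overlap is the lowest error that brightness can achieve for equally common populations. An overlap of 0.8, for example, would mean mislabeling at least 40% of cells.

5. Confirm that the uninfected controls separate and that the antibodies still resolve both populations after infection. If so, merged green peaks probably reflect biology rather than poor gating.

6. Compare each population with its own baseline. Brighter monocytes would inflate a neutrophil count based on your cutoff, whereas dimmer neutrophils would reduce it.

7. Wherever overlap is substantial, report cells identified only by EGFP together as myelomonocytic cells. To compare the movement of the subsets, add another label or use a depletion whose selectivity you have verified with surface markers.

Repeat the check if you change the tissue, infection or reporter.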